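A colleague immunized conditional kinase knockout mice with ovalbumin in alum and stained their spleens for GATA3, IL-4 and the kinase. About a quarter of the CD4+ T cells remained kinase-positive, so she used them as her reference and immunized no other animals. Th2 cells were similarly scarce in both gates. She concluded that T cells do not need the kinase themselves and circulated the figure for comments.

Using undeleted neighbors as controls is standard, but it assumes that they received enough signal to differentiate. With three quarters of the population potentially unable to contribute IL-4, they may not have. An essential kinase could produce exactly this figure, so the conclusion should be withdrawn for now.

She first needs identically immunized control mice. If her kinase-positive cells respond as well as those animals' cells, her reference is sound. If they fall short, the comparison is inconclusive. Such shared failure has limited documentation, which is another reason to check directly.

The decisive test is a mixed marrow chimera. She should rebuild irradiated CD45.1 mice with a 1:1 blend of CD45.2 knockout and CD45.1/CD45.2 wild-type marrow, raising competent cells to about five eighths. After no fewer than eight weeks, she should immunize and make a paired comparison of GATA3+ IL-4+ frequencies between donors.

Wild-type cells must respond well, or the blend needs less knockout marrow. Once they do, continued knockout failure demonstrates an intrinsic need, while recovery would support her original reading.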